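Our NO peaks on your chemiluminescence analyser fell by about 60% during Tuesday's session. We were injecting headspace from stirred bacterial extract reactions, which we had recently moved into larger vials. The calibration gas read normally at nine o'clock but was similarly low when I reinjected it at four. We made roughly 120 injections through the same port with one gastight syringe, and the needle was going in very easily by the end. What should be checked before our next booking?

The likeliest cause is a leaking injection septum, given the easy needle entry after 120 punctures. Larger vials can lower peaks, but cannot explain the low calibration gas.

Check these in order, reinjecting the standard after each:

1. Replace the septum and leak-test the port.
2. Try another gastight syringe, since the plunger seal may be worn or the needle plugged with rubber.
3. If it is still low, have us check flow, reaction cell pressure and ozone supply, and try freshly drawn standard.

Next time, use a side-port needle, change the septum every 30 to 50 injections, and run a standard every 10 to 15. Calibrate in the larger vials too. Repeat Tuesday's important samples, because the loss may not have been steady enough to correct for.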